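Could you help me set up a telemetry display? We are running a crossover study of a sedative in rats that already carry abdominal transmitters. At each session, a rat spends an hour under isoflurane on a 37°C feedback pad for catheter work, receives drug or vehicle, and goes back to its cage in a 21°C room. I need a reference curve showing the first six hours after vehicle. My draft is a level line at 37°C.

Your readings will come from an animal that loses its pad before it regains temperature control. Isoflurane opens skin vessels and suppresses heat production, and regulation can stay impaired after waking, however quickly the gas clears.

Redraw the vehicle curve to start at 37°C, fall to about 34.5°C roughly 45 minutes after waking, and climb back over a few hours. Make the group mean slightly shallower, since individual troughs will not coincide. The evidence is limited, and both strain and room affect the size, so check the curve in a pilot with five-minute sampling and a thermometer beside the cages.

If you want normothermic sessions, put each cage half over a 37°C mat for about six hours and record through 24 hours, extending warming if needed. Compare the minimum, time to minimum, and time below 36°C between sessions. Read the absolute values too, because drug and vehicle curves can agree while both are low. Should you later add filament occlusion, do not assume that fever will cancel the dip.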